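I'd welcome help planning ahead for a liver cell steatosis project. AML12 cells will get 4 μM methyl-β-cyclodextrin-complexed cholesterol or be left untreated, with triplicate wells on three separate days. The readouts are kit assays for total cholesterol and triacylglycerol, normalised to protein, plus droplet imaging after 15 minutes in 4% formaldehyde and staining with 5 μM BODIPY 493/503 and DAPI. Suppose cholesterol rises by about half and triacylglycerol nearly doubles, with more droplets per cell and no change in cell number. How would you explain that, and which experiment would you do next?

That would indicate that cholesterol loading drives triacylglycerol storage. Next, I would trace labelled acetate and oleate into triacylglycerol, with and without LXRα knockdown, adding a chase to measure turnover.

Cholesterol-derived oxysterols can activate LXR, inducing SREBP-1c and lipogenesis, although slower fat breakdown or export could also contribute. The tracers would help separate these routes. BODIPY also stains cholesteryl esters, so the extra droplets probably contain both lipids.

Could the cyclodextrin itself be responsible? Appreciable lipid extraction generally takes millimolar concentrations, whereas you have roughly tens of micromolar at most, already loaded with cholesterol. Extraction would also lower cellular cholesterol, so the rise is reasonably attributed to the cholesterol delivered.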